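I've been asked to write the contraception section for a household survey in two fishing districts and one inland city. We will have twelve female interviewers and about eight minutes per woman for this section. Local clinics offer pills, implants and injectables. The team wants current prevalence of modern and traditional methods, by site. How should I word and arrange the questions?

Whatever I write, I'll be measuring a behaviour through someone's own idea of what belongs in the answer. A broad question can lose things that are occasional, secret or arranged long ago, probably because they don't seem relevant or safe to mention.

My instinct is to add reminders only for withdrawal and periodic abstinence. But a woman might equally pass over last year's implant or an injection she keeps quiet about. I would then undercount modern use and exaggerate the traditional share.

Naming each method can reveal substantial modern use, sometimes doubling implant and injectable reports. The modern gain tends to be the larger under most-effective-method coding, and can rival the traditional gain under any-use coding. Published results are mixed, so I'll pilot at all three sites.

I'll open with a question about the past month, then describe every method not volunteered, to everyone, keeping that same period. Spontaneous and prompted answers get separate fields. I'll define traditional as withdrawal and periodic abstinence beforehand, and report both codings. If implants or injectables jump, I'll compare interviewers and ask when the device was inserted or the injection given.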